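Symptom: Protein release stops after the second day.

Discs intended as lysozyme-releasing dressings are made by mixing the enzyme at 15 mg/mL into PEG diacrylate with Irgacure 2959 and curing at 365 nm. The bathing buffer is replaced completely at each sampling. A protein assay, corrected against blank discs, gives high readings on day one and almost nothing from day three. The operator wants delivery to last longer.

Photocuring can eliminate nearly all detectable release when a protein is present at tens of µg/mL, probably because radicals consume a limited amount. Such proteins should be soaked into cured, washed gels. Your cargo is at 15 mg/mL, so that loss should be a negligible share, and you can keep mixing it in.

Treat this as ordinary fast diffusion. Sum concentration times collected volume and divide by the mass loaded. A value near one means the discs have emptied. Then try thicker discs, more polymer or shorter PEG chains, and confirm enzyme activity as usual.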